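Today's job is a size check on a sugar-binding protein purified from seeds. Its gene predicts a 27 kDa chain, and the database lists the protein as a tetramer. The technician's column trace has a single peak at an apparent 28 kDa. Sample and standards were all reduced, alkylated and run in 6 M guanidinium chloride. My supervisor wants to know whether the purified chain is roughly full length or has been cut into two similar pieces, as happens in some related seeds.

My first thought is that column masses can mislead. For a folded protein, shape, dissociation during the run and disulfides between subunits all affect where the peak appears. If I were counting subunits, I would check the sequence for cysteines and measure native masses directly at several concentrations.

But this run was in 6 M guanidinium chloride, after reduction and alkylation. The subunits are separated, disulfides cannot re-form, and sample and standards are all unfolded coils. Their hydrodynamic size follows chain length, so the ordinary calibration applies.

I will plot log mass against elution volume for the standards, confirm that they cover both the whole chain and its possible halves, and interpolate. Cleavage near the middle would give material around 13 to 14 kDa, far outside the calibration error. A single peak at 28 kDa fits the predicted 27 kDa chain.

I will report that the chain is approximately full length under denaturing conditions. The database's tetramer describes the folded protein and does not conflict with that answer.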